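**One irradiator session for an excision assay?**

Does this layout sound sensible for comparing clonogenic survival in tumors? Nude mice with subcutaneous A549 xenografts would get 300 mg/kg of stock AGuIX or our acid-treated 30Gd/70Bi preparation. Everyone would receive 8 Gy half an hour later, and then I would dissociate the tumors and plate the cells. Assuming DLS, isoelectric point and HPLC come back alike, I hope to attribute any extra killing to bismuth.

**Best answer**

Give each particle its own interval. In that model, the bismuth preparation circulates longer, accumulates more in liver and stays in tumor for a day, whereas stock AGuIX washes out within hours. This happens despite agreement on your three bench tests. At half an hour you would be comparing different distributions as well as different metals.

Run a time course before the colony assay:

- Inject both intravenously at 300 mg/kg, allowing three mice per formulation per time, plus uninjected controls.
- Take blood, tumor and major organs at 1, 4 and 24 hours and 7 days.
- Weigh them, microwave-digest in 69% nitric acid, and measure Gd and Bi by ICP-MS.

Metal boosts the dose in any tissue the beam crosses, so for a retained particle you want cleared blood and a tumor that is still loaded. That rule is workable, though whether it beats earlier irradiation is unsettled. Pencil in 30 minutes for stock and 24 hours for the bismuth arm, and fix the final times from your curves.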